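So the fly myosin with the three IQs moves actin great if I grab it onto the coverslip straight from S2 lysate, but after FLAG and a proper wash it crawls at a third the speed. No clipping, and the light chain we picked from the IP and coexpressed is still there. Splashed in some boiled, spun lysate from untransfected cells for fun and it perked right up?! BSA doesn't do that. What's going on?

My bet is that you're washing off a second light chain, most likely calmodulin. It survives boiling, is plentiful in S2 lysate, and often dissociates from weaker IQ sites during purification. Your coexpressed light chain may fill only one or two of the three IQs, and a bare IQ makes a floppy lever arm that moves actin slowly.

Add purified calmodulin to the slow prep at 1, 5 and 10 µM, incubate for 10 minutes, and keep it in the washes and final motility buffer with 1 mM EGTA. Vertebrate calmodulin is fine, since it's nearly identical to the fly protein. If speed returns, coexpress calmodulin next time and include about 1 µM during the FLAG washes, elution and storage.

If rescue is partial or absent, the next candidate is another small EF-hand protein, such as the essential light chain Mlc-c, or too little of the chain you picked, since a visible band doesn't prove full occupancy. Try each alone and with calmodulin. You can also pass the boiled lysate over phenyl Sepharose in calcium to deplete calmodulin, then add excess EGTA before assaying. Losing the rescue and regaining it with pure calmodulin would be convincing.

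Should none of those work, check that the activity survives desalting and is destroyed by protease, inactivating the protease before the assay. Then incubate your myosin on FLAG beads with boiled lysate, rinse briefly, and send it for mass spec alongside a beads-only control. Use an in-solution digest, because calmodulin can stain poorly or run off a gel, which may be how it escaped notice in the original IP.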